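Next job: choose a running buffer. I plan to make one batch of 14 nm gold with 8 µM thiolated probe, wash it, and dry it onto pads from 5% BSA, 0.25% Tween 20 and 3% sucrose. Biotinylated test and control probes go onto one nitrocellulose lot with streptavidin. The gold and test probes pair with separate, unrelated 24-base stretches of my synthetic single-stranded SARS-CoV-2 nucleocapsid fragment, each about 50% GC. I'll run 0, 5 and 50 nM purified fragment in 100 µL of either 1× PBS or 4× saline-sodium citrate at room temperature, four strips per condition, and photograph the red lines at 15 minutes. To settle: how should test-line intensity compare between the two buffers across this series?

A red line requires two duplexes to form during brief flow. The 4× saline-sodium citrate supplies about 0.8 M sodium, against 0.15 M in PBS. Both 24-base duplexes are stable at room temperature in either buffer, but extra salt speeds pairing and screens repulsion between the DNA-coated gold and the capture line.

Gold could conceivably stick to the line or be bridged by another sequence. However, the purified sample contains no other coronavirus sequences, probes against unrelated stretches are unlikely to pair, and BSA and Tween released from the pad suppress adsorption. Sticking strong enough to distort the comparison would show at 0 nM. Salt-induced aggregation is also unlikely, since densely DNA-coated 14 nm gold normally tolerates this ionic strength.

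Excess target could occupy both probes separately, but 50 nM supplies only 5 pmol, against a rough typical loading of tens of picomoles of each probe. Some flattening is more plausible than a falling signal.

Expect blank test lines at 0 nM in both buffers, stronger lines at 50 than at 5 nM, and greater intensity in 4× saline-sodium citrate, with its proportional advantage probably clearest at 5 nM. It is the likely choice, and the comparison can run as planned.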